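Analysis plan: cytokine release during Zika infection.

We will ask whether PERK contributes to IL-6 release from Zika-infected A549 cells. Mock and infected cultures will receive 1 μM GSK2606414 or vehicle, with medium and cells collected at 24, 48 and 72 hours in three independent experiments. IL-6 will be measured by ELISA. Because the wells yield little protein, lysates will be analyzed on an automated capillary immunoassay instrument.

In this system, GSK2606414 can partly suppress IRE1α phosphorylation at 48 and 72 hours while sparing it at 24. Every collection will therefore be assayed for PERK, phospho-IRE1α and total IRE1α. ATF4 and spliced XBP1 are unsuitable proxies, since sensor phosphorylation outlasts them.

For each time, we will compare log phospho/total IRE1α ratios between drug and vehicle with a paired test, inspecting totals separately. Wherever both sensors are suppressed, we will say so. Because dose reduction is unlikely to separate the effects, attributing IL-6 changes at those times will require PERK depletion.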